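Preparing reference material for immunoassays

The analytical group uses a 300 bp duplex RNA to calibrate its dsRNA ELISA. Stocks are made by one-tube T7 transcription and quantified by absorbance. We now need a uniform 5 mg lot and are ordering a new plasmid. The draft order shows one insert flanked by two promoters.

1. Specify two outward-facing T7 promoters, each transcribing its own target copy, with the copies as direct repeats. Expect severalfold more duplex than from the draft, whose inward-moving polymerases probably obstruct each other.
2. Put three terminators beyond each copy and linearize in the backbone, so they remain attached.
3. Digest with DNase and RNase T1 before purification. Terminators plus tail trimming leave fewer apparent multimers than run-off synthesis.
4. Check a small batch by absorbance and native gel before scaling, because this design has been tested on few targets.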